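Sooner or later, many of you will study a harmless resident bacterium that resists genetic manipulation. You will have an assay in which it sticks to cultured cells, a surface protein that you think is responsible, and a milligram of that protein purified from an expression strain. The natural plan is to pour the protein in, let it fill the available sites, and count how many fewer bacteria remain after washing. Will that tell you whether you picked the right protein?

It depends on whether you have made single-sided or double-sided tape. A complete adhesin may stick back onto the bacterium while also holding the host cell. Then your intended blocker can multiply attachment tenfold or more, and you may reject the very protein you were seeking. We do not know how often this happens, so check yours. Measure its binding to each partner by flow cytometry, using antibody alone as the baseline.

If both sides are sticky, remove one. Guided by a predicted structure, express only the ligand-binding domain, then prove that it still coats host cells and leaves bacteria at baseline. That proof is what makes it a competitor.

Set up three arms, containing the fragment, the complete protein and an irrelevant control. Give each an hour with bacteria and cells, beginning at 0.1–10 µg/ml and going higher if the fragment has not saturated the cells. Express bacteria per cell as a ratio to the control. A fragment below one, beside a complete protein above one, supports both bridging and a role in attachment. Related proteins could still be using the same sites.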